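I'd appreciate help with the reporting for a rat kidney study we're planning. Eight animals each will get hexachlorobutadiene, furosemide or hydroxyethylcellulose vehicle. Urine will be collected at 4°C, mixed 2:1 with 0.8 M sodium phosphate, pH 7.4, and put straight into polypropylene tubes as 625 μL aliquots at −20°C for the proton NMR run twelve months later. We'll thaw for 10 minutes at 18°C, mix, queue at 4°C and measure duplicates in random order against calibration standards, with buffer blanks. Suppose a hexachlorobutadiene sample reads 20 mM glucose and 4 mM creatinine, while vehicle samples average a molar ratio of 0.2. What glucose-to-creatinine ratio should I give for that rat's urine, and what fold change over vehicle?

Proton NMR peak areas scale with concentration, and glucose and creatinine are measured in the same tube. Dilution by the buffer, or by a larger urine volume, therefore cancels in their ratio.

The step worth a thought is the year at −20°C, since selective loss of either compound would not cancel. However, cold collection limits bacterial consumption of glucose, freezing stops growth, and both compounds keep well in frozen urine thawed only once. The vehicle samples also share the same storage. Even a 10% drift in the ratio would leave the increase above twentyfold, while creating it through creatinine breakdown would require a 96% loss in the treated sample alone. Storage gives no reason to adjust these figures.

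Report a glucose-to-creatinine ratio of 20/4 = **5.0 mol/mol**, which is 5.0/0.2 = **25 times the vehicle mean**. That rat has marked glucosuria, consistent with the proximal tubular injury expected from hexachlorobutadiene.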